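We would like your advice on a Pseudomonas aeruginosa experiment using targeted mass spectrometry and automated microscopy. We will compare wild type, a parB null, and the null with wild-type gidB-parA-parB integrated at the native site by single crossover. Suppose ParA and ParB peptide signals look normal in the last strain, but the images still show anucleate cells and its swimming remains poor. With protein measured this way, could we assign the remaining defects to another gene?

No. Mass spectrometry measures bulk abundance, just as a blot does, and abundance does not prove function. A parB integrant can have normal-looking Par levels while retaining segregation and motility defects that disappear when the locus is restored. Its failure is unexplained and has been observed with just one construct, without quantification, so your imaging may reveal partial rescue.

Put your effort into adding a revertant. With the wild-type region integrated on a sacB suicide vector, select the second crossover on sucrose, then confirm the wild-type locus by PCR and sequencing.

Run all four strains in the same medium and growth phase, as both influence anucleate frequency. Measure the two proteins, and assess growth, swimming, swarming and ParB foci individually. Image at least 1,000 cells each for null and integrant, and about 5,000 each for revertant and wild type. Where none of N cells is anucleate, report a 95% upper bound of about 3/N.

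Pursue another gene only for defects that remain in the verified revertant.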